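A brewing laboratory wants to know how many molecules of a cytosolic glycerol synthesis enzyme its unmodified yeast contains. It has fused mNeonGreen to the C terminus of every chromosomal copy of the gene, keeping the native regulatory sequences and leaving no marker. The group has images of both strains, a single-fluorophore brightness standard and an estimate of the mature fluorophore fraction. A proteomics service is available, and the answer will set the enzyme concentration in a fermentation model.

Two separate conversions connect the images to the answer. The first turns light into fusion molecules. If S is the signal after subtracting the unmodified strain's background, q is the brightness per fluorophore and f is the mature fraction, the tagged count is C = S/(qf).

The second connects the strains. Define r as tagged abundance divided by unmodified abundance. The desired count is then U = C/r = S/(qfr).

Reporting C alone assumes r = 1, but a tag can make a protein scarcer even under native regulation. Neither q nor f contains that information. In Synechococcus elongatus with C-terminal mNeonGreen-3xFLAG, losing about half is a tentative working expectation. That figure does not transfer to yeast, where many proteins tolerate tagging, so obtain r directly.

1. Grow about four cultures of each strain side by side under the fermentation conditions being modeled, and determine C from the tagged cultures.

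2. Analyze whole-cell lysates by mass spectrometry. Select native peptides shared by both forms of the enzyme. Each peptide's intensity is its amount multiplied by a response factor, which cancels between strains.

3. Normalize to the bulk proteome. If you used a binding partner that fell by the same proportion, the loss would cancel too, and r would falsely appear to be one.

4. Divide the normalized tagged intensity by the unmodified intensity to obtain r. Calculate U = C/r, carrying through the uncertainty in both terms. A ratio of one half would double the answer, while a ratio of one would leave it alone.

5. Run a western blot for free fluorophore, which adds to S without representing intact enzyme.

6. Compare U with any independent absolute measurement from similarly grown untagged yeast. Use the ratio of the values, because correlation across proteins cannot expose a common proportional loss.

Use U in the model, and pair it with fluxes from unmodified yeast, since tagging may also change flux.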